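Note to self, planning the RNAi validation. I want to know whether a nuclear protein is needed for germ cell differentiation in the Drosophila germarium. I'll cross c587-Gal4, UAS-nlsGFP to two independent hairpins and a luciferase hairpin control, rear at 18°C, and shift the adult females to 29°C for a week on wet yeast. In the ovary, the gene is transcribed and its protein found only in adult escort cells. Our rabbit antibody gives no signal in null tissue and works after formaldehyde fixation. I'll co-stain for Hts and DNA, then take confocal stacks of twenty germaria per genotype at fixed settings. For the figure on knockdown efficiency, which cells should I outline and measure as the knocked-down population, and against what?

Start with what the green signal tells you. A nucleus is green because Gal4 has been active in that cell or a recent ancestor, and GFP lingers. It doesn't tell you that the cell ever made your protein. The c587 driver labels escort cells, but it also reaches early follicle cells, and your protein is found only in the former.

Now imagine outlining every green nucleus. The follicle cells would be blank in every genotype, pulling all the averages toward background. Worse, if knockdown changed the proportion of escort cells, the average would move even with no change in protein per cell. So the outlines need anatomy as well as GFP.

Could GFP-negative neighbours serve as the reference? Germ cells and cap cells lack the protein anyway, so they can show you background but never the normal level. The occasional unlabelled escort cell is too rare, and might still express some hairpin. The normal level has to come from the luciferase flies, which share the driver, temperature shift and food.

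Antibody cross-reaction worries me little, since null tissue is blank and the staining survives fixation. Leaky knockdown at 18°C is unlikely to disturb development, because ovarian expression is confined to adults. GFP spilling into the antibody channel could mimic residual protein, but a far-red secondary with sequential scanning should make that negligible.

The phenotype itself deserves more thought. Blocked differentiation can swell the germarium and shift its regions, so a fixed distance from the tip won't identify escort cells. Use Hts to see where the follicle epithelium begins. And never choose nuclei by the target stain, or you will discard the best knockdowns.

I would outline GFP-positive escort nuclei in regions 1 and 2a, anterior to the follicle cells, with the antibody channel hidden. Subtract the signal in nearby germ cell nuclei, average within each germarium, and compare each hairpin with the same population in the luciferase control. As one check, count escort nuclei per germarium, since losing the most depleted cells would understate the knockdown. I am confident this is the right comparison.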